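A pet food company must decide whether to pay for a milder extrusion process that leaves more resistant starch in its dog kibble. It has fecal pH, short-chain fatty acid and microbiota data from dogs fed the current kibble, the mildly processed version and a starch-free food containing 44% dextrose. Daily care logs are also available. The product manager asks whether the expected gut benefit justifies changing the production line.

**1. Most people would first compare the new kibble with the starch-free food. Why could that misdirect the investment?**

So much dextrose can cause diarrhea, probably osmotically. Sick controls may have higher pH, far lower fatty acids and different bacteria, making even ordinary kibble look prebiotic.

**2. Which analysis should drive the decision?**

Begin by summarizing stool scores, fecal dry matter, intake and weight change by food, looking for 3.5–4 on a scale from 1 (liquid) to 5 (hard). If the sugar food caused diarrhea, report it as the likely explanation for those contrasts. Then compare the two kibbles directly, provided both were tolerated, using wet fatty acid concentration divided by dry matter fraction. That division cannot repair a sick control.

**3. What should the manager expect?**

The gain may be small. At low levels, even quadrupling assayed resistant starch may barely move total fatty acids or microbiota. Evidence is mixed and benefits remain possible, so check that the new kibble outperforms the current one before committing money.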